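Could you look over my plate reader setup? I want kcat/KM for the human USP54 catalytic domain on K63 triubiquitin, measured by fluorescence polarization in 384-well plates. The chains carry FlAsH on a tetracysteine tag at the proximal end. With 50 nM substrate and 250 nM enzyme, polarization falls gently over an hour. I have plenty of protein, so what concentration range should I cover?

Switch to TAMRA-labeled chains before you titrate. FlAsH impairs USP54 whatever instrument reads the signal, so more enzyme could give you handsome curves that still understate its efficiency. There is no established correction factor.

Rebuild the trimer with a proximal ubiquitin whose last glycine is replaced by a short tail bearing one cysteine. React it with 1.1 equivalents of TAMRA–maleimide in PBS with 1 mM TCEP for an hour at room temperature. Quench with 5 mM DTT, dialyze, and finish with size exclusion.

Before filling a plate, find an enzyme concentration that cleaves unlabeled trimer at a measurable pace, and run the TAMRA version beside it on a Coomassie gel. The two should disappear together. If yours lags, test undyed tagged chains, and unlabeled chains plus free dye, to find out why.

Once they agree, record polarization with 50 nM substrate and roughly 0.06–4 µM USP54. Fit each decay to an exponential to obtain k_obs. Plot k_obs against enzyme concentration, and take the slope of the linear portion as your estimate of kcat/KM.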